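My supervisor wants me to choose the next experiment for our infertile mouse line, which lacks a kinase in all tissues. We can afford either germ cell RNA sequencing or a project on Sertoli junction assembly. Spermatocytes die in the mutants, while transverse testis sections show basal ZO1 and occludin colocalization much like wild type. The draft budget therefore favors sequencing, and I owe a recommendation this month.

This choice assumes the junctional network is intact, which sections cannot tell me. Seen edge-on, disconnected pieces can still look basal and colocalized. Before committing money, I will stain whole mutant and control tubules for ZO1, take confocal stacks of the near wall, and inspect face-on projections from several regions per mouse. Fragments beside a connected control mesh would keep the junction project alive, although germ cell loss might itself alter the pattern. Continuous outlines would strengthen the case for sequencing, without proving that the barrier seals.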